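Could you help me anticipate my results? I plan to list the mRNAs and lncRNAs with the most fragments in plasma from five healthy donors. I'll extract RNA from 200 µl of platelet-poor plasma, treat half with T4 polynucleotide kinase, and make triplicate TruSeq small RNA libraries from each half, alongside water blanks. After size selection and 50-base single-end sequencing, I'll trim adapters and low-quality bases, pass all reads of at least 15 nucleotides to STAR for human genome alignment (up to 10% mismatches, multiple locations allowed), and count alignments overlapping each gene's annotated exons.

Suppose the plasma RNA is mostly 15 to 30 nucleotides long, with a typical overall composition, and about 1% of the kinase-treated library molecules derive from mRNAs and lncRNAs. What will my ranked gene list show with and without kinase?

Your ranking depends on what the other 99% of molecules do during alignment. Most will be fragments of rRNA, Y RNA and tRNA, along with microRNAs and some non-human sequence, and nothing in your pipeline removes them first.

Very short reads are easily misplaced. A random 15-mer has roughly six exact matches across both strands of the genome, and hundreds with one mismatch. Longer reads are more specific, but structural RNAs have many genomic copies, some within annotated exons, and microRNAs can overlap host lncRNA exons. Counting multiple locations credits all those genes. If just 1% of the background lands in such exons, it equals your entire real signal. It will also pile onto a few genes, while genuine fragments spread over thousands. Water blanks won't expose this, because the offending RNA really is in the plasma.

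I therefore expect both lists to be led largely by false assignments, with narrow stacks of short or repetitive reads that reproduce well across triplicates. Without kinase, microRNA host genes and loci resembling Y RNAs or other small RNAs should be prominent. Kinase will recover more real mRNA fragments, but also a flood of rRNA fragments, so the ranking will change while remaining misleading. Genuine blood transcripts, such as globins, may be mixed in.

Before counting, remove reads matching rRNA, other small RNAs, repeats and microbial sequences. Then require unique, sense-strand alignments, with no mismatches for the shortest reads, and check for coverage at several positions per transcript. The kinase gain should then become clear.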